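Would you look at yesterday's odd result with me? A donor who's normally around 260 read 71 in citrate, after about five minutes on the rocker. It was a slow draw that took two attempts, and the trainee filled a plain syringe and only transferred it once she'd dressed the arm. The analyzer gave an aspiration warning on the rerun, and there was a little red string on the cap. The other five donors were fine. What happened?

The sample almost certainly clotted before it reached the citrate. A slow, difficult draw starts activating platelets and coagulation, and the wait in a plain syringe gave a clot time to form. Platelets were trapped in it, leaving fewer to count. The red string was very likely fibrin with red cells, and a piece of it would explain the aspiration warning. Citrate and rocking can't reverse that.

Reject the 71 as a clotted specimen, along with any other results from that tube. If you still have it, sweep it with two wooden sticks for clots, or look for fibrin and platelet clumps at a film's feathered edge. Also clean the analyzer probe as the manual directs, then run a background and a control, and recheck anything run after the warning.

Redraw from the other arm with a 21 gauge needle straight into the citrate tube, using a discard tube first if it's a butterfly. Fill to the line and invert gently three or four times at once. Multiply the count by 1.1 for citrate dilution. I'd expect it to be back near normal, but if a clean draw is still low, get an EDTA count and film before using that donor again.

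For the trainee, the fix is to have the donor press on the gauze while she fills and mixes the tube.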